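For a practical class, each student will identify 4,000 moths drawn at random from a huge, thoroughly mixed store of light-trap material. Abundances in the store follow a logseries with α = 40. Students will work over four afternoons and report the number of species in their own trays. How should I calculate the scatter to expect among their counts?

Putting an error on logseries richness calls for asking whether the number was counted or projected. A formula evaluated at a projected size overlooks how little was examined. That is why Fisher's variance for a species count, which levels off at α ln 2, gives standard errors three to five times too small for a regional total extrapolated from 1%.

That failure needs an unseen remainder to be estimated, and your class has none. Each student reports species actually counted, and you want the variation among such counts, which is what Fisher's formula describes.

Use it as it stands. The expected count is 40 ln(1 + 4,000/40), or about 185 species. The variance is close to 40 ln 2, giving a standard deviation just over 5. Expect about 95% of trays to hold 175 to 195 species.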